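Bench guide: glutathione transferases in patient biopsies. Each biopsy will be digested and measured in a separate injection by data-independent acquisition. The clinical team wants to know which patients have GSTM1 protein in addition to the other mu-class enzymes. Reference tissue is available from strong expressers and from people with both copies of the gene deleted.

Most people would accept two unique peptides. Some protein families yield those even without the gene, so check this one.

1. Run an expresser, normal washes, then deletion tissue to measure background. Search everything alike, without cross-run matching.
2. If background appears, compare coverage of detectable, unshared sequence and intensities of matching peptides. Spotty, faint signal means probable absence.
3. For mixed tandem mass tag follow-ups, coverage misleads, so use intensities against in-batch deletion controls and confirm separately.
4. Report GSTM1 only when clearly above the deletion reference, and genotype borderline patients.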